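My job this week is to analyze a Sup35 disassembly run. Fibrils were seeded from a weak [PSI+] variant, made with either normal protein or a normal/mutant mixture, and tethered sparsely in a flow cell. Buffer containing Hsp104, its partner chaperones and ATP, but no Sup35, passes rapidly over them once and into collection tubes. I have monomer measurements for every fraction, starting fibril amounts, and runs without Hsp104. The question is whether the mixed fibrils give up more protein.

Do I need to allow for a falling baseline? I would in weak [PSI+] cells after translation stops, because aggregates share a compartment with a soluble pool and keep capturing it. Extra release can then appear merely as a pool that fails to shrink.

Here the incoming buffer has no Sup35, and anything released is swept away from sparse fibrils. There is no starting pool to deplete and little opportunity for recapture. Monomer appearing in the tubes can be read as release in the ordinary way.

I'll multiply each fraction's monomer concentration by its volume, add the amounts over the same interval for every run, and divide by the starting amount of fibril protein. Subtracting the corresponding value without Hsp104 will give the Hsp104-dependent fraction released. Then I'll compare mixed and normal fibrils across independent runs.

If the mixed fibrils yield reliably more, I'll report greater release under these conditions. If neither rises above background, I'll report no detectable release, with no need for an arm that restores a decline.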